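A blot of the enzyme AirID can show an empty space just where its user hopes for a band. AirID attaches biotin to nearby proteins, and such enzymes are commonly checked by whether they tag themselves. It fails that check while fully active, possibly because its own surface offers no suitable sites.

A rat recovering from spinal injury can also fail a test undeservedly. Placed on a turning rod, it may decline to grip, and receive the same zero as an animal that cannot stand. In both cases, the score depends on a condition beyond the ability being assessed.

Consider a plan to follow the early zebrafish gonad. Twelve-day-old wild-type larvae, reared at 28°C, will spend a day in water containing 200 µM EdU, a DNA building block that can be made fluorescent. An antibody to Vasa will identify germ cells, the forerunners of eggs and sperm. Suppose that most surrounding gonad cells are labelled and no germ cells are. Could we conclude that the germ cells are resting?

We could not. Just as the enzyme must accept a tag and the rat must cooperate, a dividing cell must take in and incorporate EdU. One that doesn't will be counted as resting, and a growth phase could be published as a pause.

Larval germ cells can give exactly this picture while their numbers rise, probably through poor incorporation, although that is unproven. Their labelled neighbours do not validate the negative. Experience varies between laboratories, so check by counting germ cells every two days from day 8 to day 14. Also stain for phospho-histone H3, a division marker that cells make themselves. With tyramide amplification, and signal across the whole nucleus accepted as positive, it can mark over half of germ cells at day 10. Use that percentage to compare matched groups, without converting it into a division rate.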